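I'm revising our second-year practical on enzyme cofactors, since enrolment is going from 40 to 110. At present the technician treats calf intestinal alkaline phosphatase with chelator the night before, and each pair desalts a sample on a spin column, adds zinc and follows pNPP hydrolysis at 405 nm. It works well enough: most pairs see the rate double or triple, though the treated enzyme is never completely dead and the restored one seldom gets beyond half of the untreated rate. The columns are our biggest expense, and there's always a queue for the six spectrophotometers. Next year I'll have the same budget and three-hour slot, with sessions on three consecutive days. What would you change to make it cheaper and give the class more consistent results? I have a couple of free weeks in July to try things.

I'd replace the columns with dilution and use a stopped assay, which removes both the main expense and most of the queue. Add magnesium as well as zinc, because the enzyme needs both, and its absence may explain the poor recovery.

1. In July, treat concentrated enzyme with 1, 2 and 5 mM EDTA at pH 8, from 30 minutes to overnight. Choose the mildest treatment giving low activity and good rescue. Metals in the supplier's storage buffer consume chelator, so allow for them.
2. Dilute 100-fold into Tris, pH 8 to 9, avoiding phosphate. Try zinc at 10 to 50 µM above the remaining EDTA, with 1 mM magnesium chloride, for 15 to 30 minutes.
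3. Have pairs compare untreated enzyme with treated enzyme given nothing, zinc, magnesium or both, plus a substrate blank.
4. Incubate with 1 mM pNPP for exactly ten minutes, then stop with an equal volume of 0.5 M NaOH containing 10 mM EDTA (goggles needed). Adjust the enzyme so the untreated A405 is about 0.8, and check linearity.
5. Prepare a fresh batch on the same schedule for each day, using one enzyme lot, and rehearse all three days.

Each pair should need only five minutes at a spectrophotometer. If dilution gives poor rescue, have the technician desalt one bulk batch daily on a reusable PD-10 column.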